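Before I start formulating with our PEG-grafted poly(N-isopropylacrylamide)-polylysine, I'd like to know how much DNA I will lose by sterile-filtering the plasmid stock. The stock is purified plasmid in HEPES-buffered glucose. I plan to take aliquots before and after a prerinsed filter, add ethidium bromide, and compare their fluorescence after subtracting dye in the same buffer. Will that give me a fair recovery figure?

Yes, it will. Extra blanks become relevant when a copolymer like yours shares a well with the ethidium, because versions with short lysine blocks can lower the dye's fluorescence by a quarter or so on their own. Both of your aliquots are taken before formulation and contain just plasmid and buffer. Dye in that buffer represents their background properly.

Dilute the two aliquots by the same factor, and plate them in triplicate with your blank and a short plasmid standard series. Give all wells the same amount of dye and read them together. Use the standards to confirm that both aliquots lie in the range where net fluorescence is proportional to DNA concentration.

The percentage of the concentration retained is 100 × (filtered − blank)/(unfiltered − blank). For total DNA recovery, multiply that by the volume collected divided by the volume loaded, since some liquid stays in the filter.

Go ahead with the single dye-in-buffer blank you proposed.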